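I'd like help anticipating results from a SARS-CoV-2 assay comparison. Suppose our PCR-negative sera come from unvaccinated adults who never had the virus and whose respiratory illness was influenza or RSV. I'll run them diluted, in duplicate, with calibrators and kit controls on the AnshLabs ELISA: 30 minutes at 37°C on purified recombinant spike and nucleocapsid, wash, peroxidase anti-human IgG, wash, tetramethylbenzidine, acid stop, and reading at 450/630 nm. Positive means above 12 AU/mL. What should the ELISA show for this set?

These sera should read negative, with all or nearly all below 12 AU/mL and most well below it. The donors have had neither infection nor vaccination, so they have had no occasion to raise IgG against SARS-CoV-2 spike or nucleocapsid. Little human IgG will remain after washing, little peroxidase conjugate will bind, and the wells should develop only background colour.

You might wonder whether antibodies from their actual illness could give a signal. They would have to recognise the coated proteins and stay bound through the wash. Influenza and RSV are unrelated to coronaviruses, and purified recombinant antigens offer those antibodies essentially nothing to bind, even at high titre. Rheumatoid factor is mostly IgM, which an anti-IgG conjugate does not report, and antinuclear antibodies are directed at targets that are not coated here. Dilution and washing further reduce weak, nonspecific sticking, so none of these should move the set across the cutoff.

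No serological assay is perfectly specific, and a large panel could include an occasional borderline or weakly positive sample, which you would retest as usual. With the calibrators and kit controls in range, expect closely agreeing low duplicates and negative agreement with PCR at or near 100%.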